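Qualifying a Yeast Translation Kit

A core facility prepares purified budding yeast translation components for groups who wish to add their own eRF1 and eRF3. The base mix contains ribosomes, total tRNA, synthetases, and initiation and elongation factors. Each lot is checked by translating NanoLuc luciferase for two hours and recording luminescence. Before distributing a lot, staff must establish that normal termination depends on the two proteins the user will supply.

Base this decision on the length of the protein made. Luminescence alone can condemn a good lot, because ribosomes left at a stop codon for hours may accept a mismatched tRNA and continue, yielding an elongated but active enzyme. The evidence comes from one human system at 6 mM magnesium, which may favor miscoding, and findings elsewhere are mixed. Check the behavior of yeast components as follows.

1. Tag the reporter at its N terminus. Count codons from its stop to the next in-frame stop and to the end of the RNA. At 0.11 kDa each, 40 codons add 4.4 kDa. Select the gel accordingly.

2. Assemble supplemented and unsupplemented reactions, plus one missing an elongation factor to represent failed synthesis. Assay each by both luminescence and immunoblotting.

3. Graph activity linearly, allowing for similar values. To detect a small difference with 80% power at 5% significance, use about 16 × (pilot standard deviation/difference)² independent reactions per condition.

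4. Make the decisive comparison by searching the entire unsupplemented lane for slower bands. Several weak bands are easily mistaken for low yield. Enlarge faint reactions, and deplete any tagged elongation factor that warps the lanes.

5. Digest a portion with RNase A. Resistant upper bands point to extended protein, whereas sensitive ones are peptidyl-tRNA. Use a neutral-pH gel to preserve that species and a known stalling construct as its control.

6. Measure carryover directly. Probe one reaction's worth of every cell-derived ingredient for eRF1 and eRF3, with standards reaching about 2% of the working dose.

7. Reproduce the shift with an unrelated protein. Users should likewise see it at an ordinary stop codon before declaring any event independent of release factors.

Activity may fall much further with brief incubations, more accurate decoding, limited tRNA sets, or reporters that cannot tolerate a tail.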